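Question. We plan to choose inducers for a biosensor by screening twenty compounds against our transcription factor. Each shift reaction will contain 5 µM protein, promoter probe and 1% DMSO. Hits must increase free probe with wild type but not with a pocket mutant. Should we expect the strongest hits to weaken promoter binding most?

Best answer. Not necessarily, because your score adds up every way of changing one total, and so can exaggerate the process you want. Wastewater tests similarly overrate biodegradation by counting all vanished carbon, some of which is probably just stuck to sludge.

Your probe may be held in precipitate as well as in promoter complexes, so a good solubilizer could outrank a real inducer.

Compounds can free DNA by preventing aggregation with little effect on affinity, and they pass your mutant test because they also need the pocket. Measure discrete complex, wells and missing signal against a DNA-only lane, favouring hits that deplete the complex. Then rank those by Kd change in centrifuged samples, alongside a nonbinding analogue.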